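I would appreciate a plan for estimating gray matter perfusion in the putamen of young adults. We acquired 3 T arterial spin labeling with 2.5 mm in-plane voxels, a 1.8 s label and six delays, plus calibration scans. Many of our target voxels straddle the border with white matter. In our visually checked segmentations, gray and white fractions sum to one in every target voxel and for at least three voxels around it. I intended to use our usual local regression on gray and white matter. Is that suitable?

Separate gray from white matter with your usual two-tissue regression, since dilution by weakly perfused white matter is the main error at this border.

A third column is needed when the fitting window contains cerebrospinal fluid (CSF). Labeled water persists in that fluid, and leaving it out inflates signal by roughly 10% in cortex and 30% in choroid plexus. Your gray and white fractions account for the whole of every voxel that a 5×5 window will reach. There is no fluid signal to misassign, and a CSF column would contain only zeros, leaving its coefficient undetermined.

1. Put the gray and white fractions on the perfusion grid and inspect the alignment. A small shift at the putamen's edge would give the regression the wrong mixtures.

2. Fit each voxel across delays with the Buxton model plus the arterial term 2·α·M0b·aBV·exp(−ATT/T1b), which is present from the arrival time ATT until ATT plus 1.8 s. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are the equilibrium magnetization and T1 of blood. Subtract the fitted arterial term.

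3. At each delay, center a 5×5 in-plane window on each target voxel and solve ΔM = pGM·mGM + pWM·mWM by least squares. The p values are the known fractions, and the m values are the pure tissue signals.

4. Disregard mWM wherever the window holds very little white matter, because it will be unstable. If a window is entirely gray, fit that column alone.

5. Fit the kinetic model to the six mGM values, calibrate to obtain flow, and average over your target region.

6. Compare the result with the uncorrected map. Estimates should rise mainly along the white matter border and change little where voxels are over 90% gray matter.

You can report that average as your putamen perfusion.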